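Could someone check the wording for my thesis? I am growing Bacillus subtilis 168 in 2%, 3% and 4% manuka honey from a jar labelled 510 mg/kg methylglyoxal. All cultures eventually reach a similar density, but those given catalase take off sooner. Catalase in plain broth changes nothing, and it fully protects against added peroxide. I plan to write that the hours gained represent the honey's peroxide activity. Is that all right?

Not yet. Your controls show that the enzyme works and is harmless, but neither contains methylglyoxal (MGO). Catalase can lessen MGO's own inhibition, so some of those hours may not reflect the honey's peroxide.

Make a sugar imitation of honey with 510 mg/kg MGO. Run it beside your sample at the same three concentrations, each with and without catalase, for 24 hours. You are right to look at timing, because manuka at these doses mostly prolongs lag.

Note when each curve passes 10% of the untreated maximum, after blank correction, and subtract the time for its corresponding broth or broth-plus-catalase control. Set aside curves that never pass it. Call the delay that catalase removes P for honey and R for the imitation.

Write that peroxide explains approximately P − R to P hours, dividing by the catalase-free honey delay for a share. If P does not beat R by more than replicate error, write that no contribution was demonstrated. This correction has not been validated, so support it by assaying peroxide in your dilutions.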